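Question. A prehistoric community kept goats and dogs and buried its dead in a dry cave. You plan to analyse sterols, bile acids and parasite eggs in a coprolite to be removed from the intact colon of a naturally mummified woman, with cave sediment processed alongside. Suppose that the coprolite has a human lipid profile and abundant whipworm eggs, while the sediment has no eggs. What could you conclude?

Model answer. Contamination from the surroundings is the obvious worry, but egg-free sediment argues strongly against it.

The design resembles those in which one marker assigns a sample to its source. If another source shares the marker, its characteristics are wrongly transferred to the intended one. Among loose settlement coprolites, human-like lipids can occur with abundant dog DNA, so a dog's parasites may be attributed to people. That mistake, however, requires more than one possible producer. This specimen comes from inside a human intestine, and no dog could have deposited it there.

The coprolite can therefore be accepted as the woman's without host DNA testing. Identify and measure the eggs by microscopy, count them in a weighed subsample, and report eggs per gram. Their abundance supports the conclusion that she had a whipworm infection near the time of death.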